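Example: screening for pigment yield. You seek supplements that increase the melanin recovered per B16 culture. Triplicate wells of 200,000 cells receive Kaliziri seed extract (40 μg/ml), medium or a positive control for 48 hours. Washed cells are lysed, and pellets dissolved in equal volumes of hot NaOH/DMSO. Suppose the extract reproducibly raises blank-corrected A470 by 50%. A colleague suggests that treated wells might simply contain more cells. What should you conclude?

What does A470 respond to here? It reports whatever absorbs blue light in the dissolved pellet, which in pigmented B16 cells is chiefly melanin. More cells could certainly raise it, and 50% more cells at unchanged pigmentation would explain the whole rise. But my goal is melanin recovered per culture. With equal seeding and equal final volumes, extra pigment from extra cells counts just as much as extra pigment per cell.

If there were no extra melanin, could I still see this signal? Seed phenolics can be colored in alkali, and a reagent blank would miss any that stuck to the cells. However, a roughly 2 ml well receives only about 80 μg of crude extract, and washing and discarding the lysate should remove nearly all of it. If roughly 1% remained, I would have under a microgram of mostly weak absorbers, against perhaps ten or more micrograms of strongly absorbing melanin. That is unlikely to add 50%.

I would conclude that the extract is a hit, raising recovered cell-associated melanin by about 50% per culture under these conditions. Cell counts would matter only if I wanted to claim that each cell makes more pigment.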